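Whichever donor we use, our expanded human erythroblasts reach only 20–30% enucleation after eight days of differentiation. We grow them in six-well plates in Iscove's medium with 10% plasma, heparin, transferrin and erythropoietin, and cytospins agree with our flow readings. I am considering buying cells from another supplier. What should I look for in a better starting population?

Your cells may be fine. Iscove's medium itself can restrain maturation, and plasma does not correct its unphysiological composition. Before buying anything, divide three or more donors' cells between it and human plasma-like medium (HPLM), keeping density, feeds and supplements identical. HPLM needs only 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% human serum. Expect more cells, with around half or more enucleated on day 8, although this advantage has not been widely replicated. Keep whichever base delivers more viable enucleated cells per erythroblast seeded.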